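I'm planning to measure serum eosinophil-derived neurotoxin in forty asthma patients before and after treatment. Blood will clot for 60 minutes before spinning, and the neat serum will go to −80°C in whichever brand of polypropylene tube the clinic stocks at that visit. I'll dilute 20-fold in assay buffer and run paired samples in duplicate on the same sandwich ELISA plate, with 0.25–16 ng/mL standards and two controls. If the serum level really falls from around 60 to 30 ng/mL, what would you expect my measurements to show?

A 20-fold dilution turns 60 and 30 ng/mL into 3 and 1.5 ng/mL. Both sit comfortably within the standards, and running each pair on one plate removes between-plate variation from the comparison.

The changing tube brand deserves a thought, because EDN is a cationic protein that could adsorb to plastic, and brand could track with visit. To create the whole fall, however, one brand would have to remove half the EDN while the other removed almost none. Even a noticeable distortion would need a difference of roughly 10%. Neat serum contains about 60–80 mg/mL of protein, around a million times the mass of EDN, and albumin and other abundant proteins rapidly coat the wall. Differences between ordinary polypropylene tubes should therefore be a few percent at most, as a rough estimate. Adsorption matters much more for purified EDN in protein-free buffer.

Eosinophils also release EDN while blood clots, so serum concentrations depend on clotting time and temperature. Hours of extra delay at one visit could shift the result substantially, but the fixed 60-minute interval addresses this, provided room temperature and the blood collection tubes are similar. A few minutes of variation would not mimic or erase a halving.

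The measurements should show the real fall: about 3 ng/mL in the wells before treatment and 1.5 ng/mL afterwards, giving approximately 60 and 30 ng/mL after correction for dilution. With a typical within-plate imprecision of roughly 5–10%, those values would read within about 6 and 3 ng/mL of the truth, respectively. Individual patients will vary more, but an average reduction near 50% should be clear across forty pairs, and the clinic's polypropylene storage tubes can be used as planned.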